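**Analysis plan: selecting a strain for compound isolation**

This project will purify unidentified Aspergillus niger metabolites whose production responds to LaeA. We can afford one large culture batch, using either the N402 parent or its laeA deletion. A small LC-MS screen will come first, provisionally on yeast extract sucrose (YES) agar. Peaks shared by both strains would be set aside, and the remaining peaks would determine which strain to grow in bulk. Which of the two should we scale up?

Whether a peak responds to LaeA depends on the growth medium. In this lineage, some compounds that the mutant largely or wholly loses on Czapek yeast autolysate (CYA) agar are still made on YES. Discarding shared YES peaks could therefore remove the very compounds we want.

The screen will instead center on CYA, with YES to cover the few compounds made only there. We will also include liquid nitrate minimal medium, where the mutant shows a large gain in one compound. Both strains will be grown in triplicate on each medium and extracted identically within it.

For every peak, we will divide the mean mutant area by the mean parent area, one medium at a time, and list mutant-only peaks separately. Any clear, replicated loss or gain will qualify a peak, even if it is unchanged elsewhere. Priority candidates will be confirmed by complementation.

We will scale up the parent if the best unidentified candidate is lost in the mutant, and the mutant if it is gained, using the medium on which that difference appeared.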